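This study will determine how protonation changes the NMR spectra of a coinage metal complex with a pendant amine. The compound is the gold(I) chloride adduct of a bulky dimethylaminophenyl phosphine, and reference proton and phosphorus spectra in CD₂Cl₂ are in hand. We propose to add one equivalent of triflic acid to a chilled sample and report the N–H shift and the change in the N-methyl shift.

We will use triflic acid as proposed. It causes trouble with phosphine silver chloride complexes, where the labile metal precipitates as AgCl and cold HCl is used to keep it on phosphorus. Our metal is gold, which holds its phosphine much more firmly, so there is no reason to supply chloride. We will acquire spectra before and after addition at the same temperature, assign the N–H by ¹H–¹⁵N HSQC, and tabulate the N-methyl change. The routine ³¹P spectrum will document that the ligand remains coordinated.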